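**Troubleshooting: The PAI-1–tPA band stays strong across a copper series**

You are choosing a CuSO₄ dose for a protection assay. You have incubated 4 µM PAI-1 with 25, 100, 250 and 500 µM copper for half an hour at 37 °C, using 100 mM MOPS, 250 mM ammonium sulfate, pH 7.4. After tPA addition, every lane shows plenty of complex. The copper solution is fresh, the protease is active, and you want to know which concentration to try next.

**Likely cause.** Your buffer is protecting the protein. At 250 mM ammonium sulfate, even 1000 µM copper may fail to halve activity in this time. At 100 mM, expect about 150 µM to do so. Correct the salt before raising the dose.

**Remedy.** Reserve the present buffer for cold storage, where it limits latency. Immediately before the challenge, exchange the protein into 50 mM MOPS, 100 mM ammonium sulfate, pH 7.4, at 4 µM. A slight dilution may not be enough, and any salt arriving with additives counts towards the total.

Repeat the 30-minute incubation at 37 °C with zero and 5–1000 µM pH-corrected copper. Add equimolar tPA and measure the complex on a non-reducing gel. Subtract background, divide by the incubated copper-free control, and read your dose from a plot against log concentration.

**Confirmation.** Run the old buffer alongside the new one. The quoted midpoints are only starting estimates, so this pairing checks that your preparation regains sensitivity. If both curves remain flat, recalculate the final ammonium sulfate in each tube.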